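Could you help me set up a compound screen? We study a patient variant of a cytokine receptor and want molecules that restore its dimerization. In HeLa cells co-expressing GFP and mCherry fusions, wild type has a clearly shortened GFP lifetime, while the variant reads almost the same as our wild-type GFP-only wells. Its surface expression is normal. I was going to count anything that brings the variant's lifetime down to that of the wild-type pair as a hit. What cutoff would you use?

Before choosing a cutoff, measure the variant's GFP fusion without acceptor, because you haven't yet shown a defect to rescue. One substitution, however far from GFP, can raise the starting lifetime enough to mask normal quenching. We don't know how frequently that happens, and good surface expression won't tell you.

1. Run wild type and variant side by side, each with and without its mCherry partner. Include a non-interacting membrane control.
2. Compare the two GFP-only lifetimes. If they disagree beyond replicate noise, confirm the construct and check its emission spectrum. A spectral change means revisiting your crosstalk, detection corrections and Förster radius.
3. Calculate E = 1 − τDA/τD for each receptor, dividing its amplitude-weighted lifetime with acceptor by its own GFP-only value. Compare at matched, low expression.
4. If the efficiencies agree, these data give you no reason to screen. If the variant's is lower, check by co-immunoprecipitation, since reduced FRET can still come from dimers.
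5. If the defect holds, put variant GFP-only wells on every plate. Define hits by recovery of E toward the wild-type efficiency, beyond the scatter of your vehicle wells.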